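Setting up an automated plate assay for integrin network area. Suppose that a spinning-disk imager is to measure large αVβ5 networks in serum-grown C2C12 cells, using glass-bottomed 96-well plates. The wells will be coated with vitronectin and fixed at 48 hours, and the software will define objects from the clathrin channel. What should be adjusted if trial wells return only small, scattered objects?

The channel that defines the objects is the giveaway. Around 80% of a network carries no clathrin, so even perfect clathrin segmentation leaves most of it out. Lowering the threshold cannot recover that area.

The wells may also be too young. Vitronectin gives focal adhesions after a day, small plaques near day four and networks by about day ten, possibly well before. Fibrillar collagen I gives networks in one to three days, though these schedules do not come from equivalent conditions.

To correct the assay, polymerize a very thin collagen I layer in each well, keep it wet, seed in DMEM with 10% serum and fix at 72 hours. Focus on the underside of the cells. Build objects from αV and stonin1, reject vinculin-positive adhesions, and keep interconnected shapes, since plaques and retraction fibers also carry stonin1. Add β5 knockdown wells, where stonin1 should become diffuse.

Export the area of the new objects as network size, and use the clathrin channel only to report what fraction of each object it covers.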